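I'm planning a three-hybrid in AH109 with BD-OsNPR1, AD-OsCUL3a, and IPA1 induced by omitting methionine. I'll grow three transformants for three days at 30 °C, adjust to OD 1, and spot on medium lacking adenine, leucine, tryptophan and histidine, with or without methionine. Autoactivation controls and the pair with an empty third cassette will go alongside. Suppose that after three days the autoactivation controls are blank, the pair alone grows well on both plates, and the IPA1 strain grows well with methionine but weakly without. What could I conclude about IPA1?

Your signal starts with BD-OsNPR1 recruiting AD-OsCUL3a, becomes HIS3 and ADE2 expression, and ends as growth, so it could be lost at any of those stages. Methionine omission alone is not responsible, because the empty-cassette strain grows well without it. The IPA1 strain's growth with methionine also shows that its two-hybrid pair works.

Once induced, IPA1 could bind either partner and keep them apart, or it could lower the amount of a fusion protein. Further downstream, it could slow growth regardless of the reporters. Weakening an undiluted spot over three days takes a substantial slowdown, which the ordinary burden of one extra protein is unlikely to cause. Toxicity specific to this transcription factor is more credible, and the empty cassette cannot reveal it, although nothing here points to it.

The likeliest reading is that IPA1 weakens the OsNPR1–OsCUL3a interaction in yeast. To secure that, spot dilutions of the same cultures on medium lacking leucine, tryptophan and methionine but containing adenine and histidine, where growth should match the empty-cassette strain, and blot for both fusions. The result would not tell you which partner IPA1 binds, or whether it stabilises OsNPR1 in rice.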